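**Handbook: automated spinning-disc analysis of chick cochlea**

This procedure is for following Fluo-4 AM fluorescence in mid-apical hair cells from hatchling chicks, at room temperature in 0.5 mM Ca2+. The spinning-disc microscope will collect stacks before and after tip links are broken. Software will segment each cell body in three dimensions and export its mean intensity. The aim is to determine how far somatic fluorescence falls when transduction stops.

A quick export of whole-cell means could understate the fall. Tip-link breakage before loading roughly halves the lower-soma signal, whereas the punctate apex appears to hold its brightness, an impression drawn solely from sample images and single-cell profiles. Automatic masks include that apex.

1. **Load before treating.** Use 10 µM dye for 15 minutes at room temperature and wash for at least 15 minutes. This prevents treatment from altering uptake.
2. **Keep the camera below saturation.** Clipped pixels can hide dimming.
3. **Split each mask halfway along the cell's axis.** Make the lower half the default, since it detects transduction loss, but export upper and whole-cell means too.
4. **Inspect bundle-to-base profiles in several cells per group.** If puncta cross the midpoint, lower the boundary. That fix is untried, so verify that the smaller mask responds.
5. **Reimage the same cells after treatment.** Give 5 mM EGTA in Ca2+-free solution for 5 minutes and restore Ca2+ first. Run a sham to account for bleaching and handling.
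6. **Choose against the sham.** If neither half dims, check transduction and loading. Report whole masks for equal dimming, and lower masks if the lower half dims more.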